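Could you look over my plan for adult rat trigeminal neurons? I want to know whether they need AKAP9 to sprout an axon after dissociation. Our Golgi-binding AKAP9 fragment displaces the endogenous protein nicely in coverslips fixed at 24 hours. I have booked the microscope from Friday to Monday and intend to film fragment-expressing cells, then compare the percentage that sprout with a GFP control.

Switch to a fluorescently marked CRISPR knockout for the weekend movie. In adult rat dorsal root ganglion neurons, the fragment compromises viability too much for extended imaging, and good displacement on day one cannot predict later health. Dying cells would look like failed sprouters, while survivors might simply express little fragment.

1. Before plating, nucleofect membrane GFP and BFP-marked Cas9 targeting AKAP9, using 0.5–1 µg of each. Prepare a non-targeting control too, and change the medium after two hours.
2. Stain spare dishes for AKAP9 and GM130 at 48 hours.
3. Image every 10–20 minutes between 24 and 64 hours.
4. Working blind, calculate each animal's fraction of viable, initially axonless cells that sprout. List deaths separately and compare survival between groups.

Knockout acts soon enough to block initiation in dorsal root ganglion cultures, but pilot both depletion and survival in trigeminal cells. Your fragment remains useful for assays at about 24–36 hours, which help tie a whole-cell knockout effect to the Golgi.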